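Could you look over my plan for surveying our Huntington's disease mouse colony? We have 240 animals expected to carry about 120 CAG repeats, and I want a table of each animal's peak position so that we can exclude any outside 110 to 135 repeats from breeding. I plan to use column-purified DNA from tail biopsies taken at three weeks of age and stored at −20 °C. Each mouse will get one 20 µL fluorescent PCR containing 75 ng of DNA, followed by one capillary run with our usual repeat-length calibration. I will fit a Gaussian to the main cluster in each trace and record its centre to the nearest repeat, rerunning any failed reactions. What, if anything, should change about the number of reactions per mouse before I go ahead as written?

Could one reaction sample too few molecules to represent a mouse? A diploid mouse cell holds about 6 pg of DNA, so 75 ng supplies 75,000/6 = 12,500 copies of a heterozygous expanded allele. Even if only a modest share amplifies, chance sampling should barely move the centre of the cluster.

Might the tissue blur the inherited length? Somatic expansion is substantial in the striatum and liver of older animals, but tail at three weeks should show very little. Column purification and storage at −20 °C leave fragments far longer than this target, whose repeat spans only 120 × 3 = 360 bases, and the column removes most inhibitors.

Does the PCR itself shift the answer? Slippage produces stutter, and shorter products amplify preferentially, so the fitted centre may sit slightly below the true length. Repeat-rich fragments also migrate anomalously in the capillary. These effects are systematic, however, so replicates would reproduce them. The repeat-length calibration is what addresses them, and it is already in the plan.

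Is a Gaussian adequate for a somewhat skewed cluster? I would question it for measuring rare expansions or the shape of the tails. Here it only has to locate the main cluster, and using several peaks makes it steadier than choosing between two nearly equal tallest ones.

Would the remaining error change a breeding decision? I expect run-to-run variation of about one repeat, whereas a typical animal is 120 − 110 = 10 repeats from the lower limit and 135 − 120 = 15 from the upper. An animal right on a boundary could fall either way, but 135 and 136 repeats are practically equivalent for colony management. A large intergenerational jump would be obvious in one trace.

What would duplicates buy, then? If a single result has a standard deviation of about one repeat, averaging two would bring that to 1/√2, or about 0.7. You would spend 240 more reactions and capillary runs to gain roughly 0.3 repeat, against a window that is 135 − 110 = 25 repeats wide. That could change the call only for animals almost on a limit, where either decision is acceptable for the colony. Duplicates from the same DNA would also share any sizing bias or labelling error, and you already plan to repeat failures.

Is there anything in the table that needs finer measurement? You want one number per mouse, the centre of a compact cluster to which nearly all the amplified copies of that allele contribute. Minor features that rest on a few templates might vary between reactions, but you are not recording them.

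I would therefore keep one PCR and one capillary run per mouse, rerun the failures, and go ahead as written. I am confident that this will place nearly every peak within a repeat or two, which is ample for choosing breeders.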